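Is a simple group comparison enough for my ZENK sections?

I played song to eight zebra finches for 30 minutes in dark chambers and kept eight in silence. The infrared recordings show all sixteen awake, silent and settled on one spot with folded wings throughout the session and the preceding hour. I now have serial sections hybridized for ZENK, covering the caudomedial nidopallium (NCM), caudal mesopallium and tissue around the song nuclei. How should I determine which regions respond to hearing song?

Best answer: Most people would start by comparing playback with silence, region by region, and that is the right analysis for your birds.

That comparison misleads when playback makes birds hop, which it can do even in darkness. Movement induces ZENK beside the song nuclei, so those areas can be mistaken for auditory tissue. One then has to restrict the comparison to still birds and test extra animals to cover the losses. Your recordings, however, show that both groups were awake, silent and still, including during the preceding hour. There is no difference in movement to explain a difference in labeling, so keep all sixteen and proceed as follows.

1. Code the slides so that the person measuring them does not know the treatment.

2. Draw regions from anatomical landmarks, using adjacent Nissl sections if needed. Outline the song nuclei, the HVC shelf, the RA cup and neighboring tissue separately, since they can lie within tens of micrometers of one another.

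3. Image both groups with the same settings, and subtract background in the same way throughout.

4. Average across sections to obtain one value per region per bird. Your sample size is eight per group, however many sections you measure.

5. For each region, calculate the playback mean minus the silence mean, with a confidence interval. Welch's t test is a reasonable choice, with a log transformation if the values are positive and strongly skewed.

6. Correct for the number of regions tested, for example with Holm's procedure, and plot the individual birds.

Report regions where listeners reliably exceed controls as hearing-responsive. A region with no clear difference could still have a weak response, so show its interval too. You need no exclusions, extra groups or movement adjustment.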